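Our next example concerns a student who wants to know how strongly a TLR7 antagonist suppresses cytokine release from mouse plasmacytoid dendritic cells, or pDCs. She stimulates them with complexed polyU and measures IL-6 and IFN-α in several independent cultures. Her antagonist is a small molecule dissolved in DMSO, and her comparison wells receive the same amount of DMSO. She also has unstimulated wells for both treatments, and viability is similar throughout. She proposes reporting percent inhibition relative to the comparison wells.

Before approving, recall when a reference well misleads us in this assay. With the phosphorothioate antagonist IRS661, people commonly use a supposedly inactive 15-mer for comparison. At 1 µM, that oligo can make mouse pDCs secrete IL-6 and IFN-α, and it can increase their IL-6 response to polyU while leaving agonist-driven IFN-α almost unchanged. The antagonist then looks better than it is. There you would choose an equimolar scramble and test it for stimulation and inhibition on every cytokine, with and without agonist.

Now look at what she actually pipetted. Her antagonist is a small molecule, and her reference is its solvent. There is no control oligo to inflate the denominator and no backbone to match. A scramble would answer no question she has.

So she should proceed as proposed. For each cytokine and culture, she subtracts the unstimulated DMSO baseline from both stimulated values, calculates 1 − (antagonist response / DMSO response), and multiplies by 100. She then reports the mean and its uncertainty across cultures.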